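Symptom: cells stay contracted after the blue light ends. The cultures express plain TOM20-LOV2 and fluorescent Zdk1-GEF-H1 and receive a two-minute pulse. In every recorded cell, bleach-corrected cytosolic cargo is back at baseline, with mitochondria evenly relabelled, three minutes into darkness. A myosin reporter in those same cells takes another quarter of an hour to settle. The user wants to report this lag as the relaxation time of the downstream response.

**Likely cause.** The downstream response outlasts its input.

**Reasoning.** A lingering response can be an artefact when the anchor aggregates and fails to take its cargo back, as plain TOM20-LOV2 can. In that case, cytosolic cargo stays elevated in some or all cells despite darkness. Here it has returned to the mitochondria in each cell, at the exposure actually used. The extra GEF-H1 is therefore gone from the cytosol while myosin is still relaxing, and the user's reading is sound.

**Action.** Keep the anchor and analyse all the cells in the ordinary way.

1. Express each myosin trace relative to its value before the pulse.
2. Begin the fit once cargo has reached baseline, so that removal of the input is not counted as relaxation.
3. If the decline looks exponential, fit M(t) = plateau + A × exp(−t/τ), with all three parameters free.
4. Report τ and its spread across cells and independent experiments. State the pulse length, and show the cargo traces beside the myosin traces.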